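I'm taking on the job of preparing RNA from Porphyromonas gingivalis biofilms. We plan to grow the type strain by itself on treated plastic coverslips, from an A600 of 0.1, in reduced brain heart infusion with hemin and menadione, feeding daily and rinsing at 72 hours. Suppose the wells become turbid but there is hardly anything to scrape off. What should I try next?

My reflex would be to turn up an input that is already substantial. That assumes I'm on the rising side of the curve, and many formation processes have a falling side too. Polymer chemists meet it with one short diamine crosslinker: an excess makes the material soften sooner on heating, probably because it uses up attachment sites in small rings that connect nothing. The material can contain enough linker and still disappoint.

Likewise, turbidity would tell me that I had plenty of bacteria, without their forming the layer I need. Going up to 0.3 could cost another week and yield even less RNA.

On bare plastic, P. gingivalis can form less biofilm the more heavily it is seeded. This is a qualitative observation with no established explanation, but 0.01 does establish well under daily feeding. So my next attempt would be tenfold lower, at 0.01, flanked by 0.003 and 0.03, with 0.1 for reference. I'd exchange three-quarters of the medium each day, rinse once gently, and pick the density whose spare coverslips retain most crystal violet above a medium-only control.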